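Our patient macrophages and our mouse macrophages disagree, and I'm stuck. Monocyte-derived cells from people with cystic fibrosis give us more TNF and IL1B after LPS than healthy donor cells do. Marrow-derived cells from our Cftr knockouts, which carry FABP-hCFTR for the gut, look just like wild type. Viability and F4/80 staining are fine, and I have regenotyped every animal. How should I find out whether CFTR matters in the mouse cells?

Most people would titrate the LPS and add mice, then blame a species difference. None of that addresses the likeliest problem, which is that macrophages from this strain express the human CFTR intended for the gut. Genotyping cannot show you where a transgene is active.

Put your effort into repeating the experiment with transgene-free donors and their wild-type littermates. Nulls will do, as will F508del mice if the line isn't also gut-corrected. F508del cells can retain RNA and protein, so confirm their defect functionally.

Meanwhile, DNase-treat your stored macrophage RNA. Amplify the disrupted region with mouse-specific primers, and run a second assay that picks up human CFTR. Add wild-type macrophages, a CFTR-positive human epithelial line and tubes without reverse transcriptase. A product in only the second assay suggests the transgene, and sequencing will identify it. Blot with an antibody reactive to both species as well.

It is plausible, though unproven, that human CFTR explains your normal cytokines. Until the repeat is done, they establish neither a species difference nor that CFTR is unnecessary.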